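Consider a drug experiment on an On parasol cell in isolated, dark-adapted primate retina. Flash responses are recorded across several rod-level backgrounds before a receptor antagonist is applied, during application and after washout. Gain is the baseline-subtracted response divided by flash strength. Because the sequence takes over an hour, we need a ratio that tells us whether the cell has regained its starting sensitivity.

Assess recovery on a repeated background near 0.05 isomerizations per rod per second, finishing dark measurements before any background.

To see why, model gain as G = H × A × S, representing underlying sensitivity, background adaptation and the fraction surviving nonlinear suppression. At matched backgrounds, A cancels, leaving G₂/G₁ = (H₂/H₁)(S₂/S₁).

In darkness, S is below one, varies with flash strength and apparently rises after exposure, even without appreciable bleaching. That poorly quantified rise can disguise incomplete recovery. Dim light relieves suppression, so S ≈ 1 and G₂/G₁ ≈ H₂/H₁. Check that responses there scale linearly.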